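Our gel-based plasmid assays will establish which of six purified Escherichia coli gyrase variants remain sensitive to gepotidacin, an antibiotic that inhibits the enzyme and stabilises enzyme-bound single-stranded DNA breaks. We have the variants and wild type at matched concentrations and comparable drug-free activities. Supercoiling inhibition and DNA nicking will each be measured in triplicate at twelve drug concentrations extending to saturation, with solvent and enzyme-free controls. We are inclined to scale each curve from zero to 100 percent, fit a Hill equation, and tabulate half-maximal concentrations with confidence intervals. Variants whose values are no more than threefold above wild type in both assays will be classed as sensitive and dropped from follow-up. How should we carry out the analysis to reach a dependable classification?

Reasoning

Each lane starts as a distribution of plasmid among supercoiled, relaxed, nicked and linear forms, and some distortion enters when we measure it. These forms take up stain differently, but consistent staining and unsaturated imaging should affect variants and wild type similarly. Nicked plasmid already in the substrate appears in the enzyme-free control, and drug-independent cleavage appears in the solvent control, so we can subtract both backgrounds.

Unequal amounts of active enzyme could shift apparent potency or change the nicking yield. With concentrations matched and drug-free activities comparable, that is unlikely to dominate. Twelve concentrations in triplicate, reaching saturation, should also define both midpoints and plateaus reasonably well.

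Scaling each curve to its own extremes then throws the plateau away. Suppose wild type reaches 95 percent inhibition and nicks 60 percent of the plasmid, while a variant levels off at 30 percent inhibition and 10 percent nicking, with the same midpoints. After scaling, the curves coincide, and we would drop an enzyme that keeps 70 percent of its activity at saturating drug. This is physically plausible, because a mutation can preserve binding while weakening the drug's ability to hold the cleaved state. Requiring agreement between assays would not protect us, since both lose the same information, and midpoint confidence intervals would not reveal it. We cannot say whether any of our six behaves this way, but we are certain the proposed rule could miss one that did.

We should therefore fit Hill curves with free plateaus, expressing supercoiling relative to each enzyme's solvent control and nicking as the background-corrected fraction of total lane DNA. We then report maximal effect alongside half-maximal concentration, both with confidence intervals. A variant counts as sensitive only if, in both assays, its potency ratio's upper limit is within threefold and its maximal effect is within a prespecified margin of wild type, say 20 percent. Anything with a reduced plateau or an inconclusive interval stays in follow-up.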